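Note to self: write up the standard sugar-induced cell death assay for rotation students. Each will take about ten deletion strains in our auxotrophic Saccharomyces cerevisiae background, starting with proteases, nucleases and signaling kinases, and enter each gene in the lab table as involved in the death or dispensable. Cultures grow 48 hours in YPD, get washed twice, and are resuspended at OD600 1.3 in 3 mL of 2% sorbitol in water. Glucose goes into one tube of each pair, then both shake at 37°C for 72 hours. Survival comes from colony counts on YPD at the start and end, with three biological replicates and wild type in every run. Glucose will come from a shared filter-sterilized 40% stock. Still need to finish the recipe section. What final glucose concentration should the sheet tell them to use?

The conventional choice is 2% glucose, so the question is whether anything here makes it unsuitable. It adds about 110 mM solute to a similar concentration of sorbitol, which is too mild an osmotic step to explain substantial yeast death. Filter sterilization avoids heat-generated breakdown products, and two washes limit nutrient carryover. Strains that simply tolerate starvation or 37°C poorly will be exposed by their sorbitol-only tubes. Auxotrophy can affect starvation survival, but the shared background makes that mainly a limit on generalization.

The more consequential issue is the word dispensable. That entry assumes that a strain with part of its death machinery missing would survive measurably better at the chosen dose. Glucose at 2% for 72 hours at 37°C is a sustained challenge in unbuffered liquid, and nothing stated shows where it falls on this background's dose response. If it is well beyond what is needed to kill, metabolic damage could overwhelm a partly protected mutant, or both strains could fall below the counting limit. Wild type would die, the controls would survive and the replicates would agree, while real contributors were entered as dispensable. Including wild type in every run confirms killing but does not show that protection could be detected.

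Simply prescribing a much lower concentration would be another guess, since cells at this density could consume a small glucose supply before much death occurred. A single wild-type titration under the exact assay conditions would settle the choice for a few tubes and plates, before several students build a table on it.

Before issuing the sheet, compare 0, 0.02, 0.1, 0.5 and 2% glucose, and specify the lowest concentration that reproducibly leaves roughly 1 to 10% survival relative to sorbitol alone, a practical target that gives clear killing with room to see rescue. Write 2% only if that comparison supports it. Whether 2% is excessive here remains uncertain, but confidence is high that this calibration is worth the week or so it takes.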